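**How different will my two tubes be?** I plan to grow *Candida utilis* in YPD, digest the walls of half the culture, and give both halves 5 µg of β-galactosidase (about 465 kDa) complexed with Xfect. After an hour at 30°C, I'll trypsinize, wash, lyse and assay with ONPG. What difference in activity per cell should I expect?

**Best answer:** Your tubes differ by a barrier that looks too tight for the cargo. Such judgments treat the barrier as a passive sieve, and they can fail for a living cell supplied with a carrier. If material already gets through, clearing its path may gain nothing.

That is so for this yeast's wall, although nobody knows how the enzyme crosses it. Expect similar activity in both tubes. If you were counting on the undigested half as a negative control, you could mistake real delivery for background.

Since Xfect loads intact cells about as well as spheroplasts, leave the wall on and attend to buffer and growth phase. Harvest in early log, below OD600 1, and resuspend at about 4 × 10⁷ cells/mL in salt-free 10 mM MES, pH 6.0. That should give roughly two and a half times the activity of the standard PBS procedure.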